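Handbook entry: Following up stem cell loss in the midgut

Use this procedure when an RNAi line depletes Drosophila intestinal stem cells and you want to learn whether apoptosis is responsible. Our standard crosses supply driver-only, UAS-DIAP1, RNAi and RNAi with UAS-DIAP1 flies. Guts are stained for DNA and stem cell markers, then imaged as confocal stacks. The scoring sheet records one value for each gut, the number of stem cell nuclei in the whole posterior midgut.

DIAP1 experiments need extra care when cell area or outline is scored, because the protein can enlarge stem cells and larger cells tend to be more convoluted. This assay scores nuclei. A cell counts once however big it is, so the ordinary rescue comparison applies, with no matching by size.

1. Dissect flies of the same sex, age and induction time, because these factors can affect stem cell numbers.
2. Define the region by the same anatomical landmarks each time, so that totals are comparable.
3. Count all stem cell nuclei with genotypes concealed, so that expectations cannot sway borderline calls.
4. Compare RNAi with driver-only flies to establish the loss. Use a Mann–Whitney test on gut totals, since each gut is one replicate.
5. Compare RNAi plus DIAP1 with RNAi alone in the same way to test rescue. Show the DIAP1 group alongside, to reveal any independent effect on number.
6. Read recovery as evidence that apoptosis contributes. If numbers stay low, verify the transgene's activity, because ineffective inhibition would look the same.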